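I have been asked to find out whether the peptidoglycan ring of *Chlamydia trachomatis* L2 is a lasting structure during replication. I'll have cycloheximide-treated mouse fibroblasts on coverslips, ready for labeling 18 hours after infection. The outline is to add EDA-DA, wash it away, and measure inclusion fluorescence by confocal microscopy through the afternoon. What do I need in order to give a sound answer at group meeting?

Washing does not end labeling in these cultures. The ring signal is gone within an hour of inhibiting MreB, yet it reappears once the inhibitor is removed, with no new probe supplied. In plain medium the total stays flat for hours, and I would see that whether the ring was preserved or continually rebuilt with leftover label. Above all, then, I need a chase with incorporation blocked beside the ordinary one.

I'll pulse with 4 mM EDA-DA for 2 hours, wash, and fix a starting set. One group will then spend 1 hour in 125 µM MP265, and a matched group will spend it in drug-free medium. A22 at 75 µM would also do. That exposure costs only a little infectious yield.

Could I just add excess D-Ala-D-Ala? No, the signal returns even against that. Both it and ampicillin reduce labeling without stopping it, and D-cycloserine actually increases relabeling.

I also need spare inhibited coverslips. I'll wash those and fix them after 30 and 60 minutes with neither drug nor probe. A rise will show that stored or recycled label is available, though it won't show how fast an untreated ring turns over. If nothing returns, label might have escaped or synthesis might not have resumed, so another washed coverslip will get fresh probe to confirm restart. If my two chases differ, I'll treat the ordinary one as net retention even without a rebound.

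After click staining, I'll image everything at the same settings and sum the signal per inclusion. Mean intensity would fall from growth alone.

There are two possible readings of a drop. Retained probe could be hiding rapid normal replacement, or disturbing MreB could set off breakdown of a fairly stable ring. These chases cannot choose between them. My slide will show the drug-free curve as net retention and the drug-dependent decline as loss under MreB inhibition.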